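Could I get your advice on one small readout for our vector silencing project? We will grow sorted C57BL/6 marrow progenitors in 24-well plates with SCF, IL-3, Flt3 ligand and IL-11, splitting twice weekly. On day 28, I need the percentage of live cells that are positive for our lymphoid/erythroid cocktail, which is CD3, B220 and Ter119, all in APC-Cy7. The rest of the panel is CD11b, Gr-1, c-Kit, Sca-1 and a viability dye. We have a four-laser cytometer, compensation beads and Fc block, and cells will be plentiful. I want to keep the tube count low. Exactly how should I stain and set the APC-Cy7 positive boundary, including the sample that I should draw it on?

After four weeks in SCF, IL-3, Flt3 ligand and IL-11, I expect mostly myeloid cells and mast cells, with few true lymphoid or erythroid cells. A little background could therefore make up most of the answer. These granular cells will be more autofluorescent than fresh marrow, so the boundary has to come from the day-28 culture itself. Beads can set compensation, but they cannot tell me where negative cells end.

My first thought is a fluorescence-minus-one tube, which captures autofluorescence and spreading from the other colours. But it omits the APC-Cy7 conjugates, and those can do more than recognise their antigens. Cyanine tandems can stick to monocytes and macrophages, partly through CD64, which ordinary CD16/32 Fc block does not cover. With three conjugates on a myeloid-rich culture, that could create a convincing positive population above a minus-one boundary. I want a dye-specific blocker, and a control carrying the same dye load. Isotypes match imperfectly, but here they test the binding that concerns me, and they can go into that same control tube.

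I also wonder about tandem breakdown, but that mainly leaks signal towards APC and should be slight with cold, dark staining and prompt acquisition. Dead cells bind antibody, but the viability dye removes them. I cannot just exclude CD11b-positive cells, because that would change the requested denominator.

Stain two day-28 aliquots with viability dye, then Fc block plus cyanine-blocking monocyte blocker, then antibodies for 25 minutes, cold and dark. Give one the full panel; in the other, replace the cocktail with concentration-matched APC-Cy7 isotypes from the same supplier. Wash and compensate with beads, using cells for viability. Draw the boundary at the isotype tube's 99.9th percentile of live singlets. I am fairly confident this controls the dye-binding risk.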